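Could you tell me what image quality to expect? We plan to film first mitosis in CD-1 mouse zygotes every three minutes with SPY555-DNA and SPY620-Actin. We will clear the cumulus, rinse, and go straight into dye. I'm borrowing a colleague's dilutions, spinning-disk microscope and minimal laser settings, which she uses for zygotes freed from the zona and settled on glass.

You are borrowing settings from a specimen that is prepared differently from yours. An exposure suits a particular amount of signal, and preparation can change that amount even when the stain and instrument stay the same. This can hold for a step as apparently irrelevant as taking off a porous coat.

Your zygotes will keep their zona, whereas hers lose it, so expect dimmer images. Since her settings leave little signal to spare, you may lose the chromosome outlines or the cortex. You might then decide that your dye has gone off, or turn up the laser and disturb the division you came to film.

Removing the zona with acid Tyrode's is reported to make labeling of mouse zygotes much stronger, although these dyes are small. I can't give you a factor, because the evidence is qualitative and from one laboratory, and nobody knows whether the acid or the missing coat is responsible.

Watch a few zygotes at a time in the acid, lift them out as soon as the zona disappears, and wash gently through several KSOM drops. Stain for 1.5 hours without oil, with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000. Then try her settings on some of your own zona-free zygotes before the real run.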